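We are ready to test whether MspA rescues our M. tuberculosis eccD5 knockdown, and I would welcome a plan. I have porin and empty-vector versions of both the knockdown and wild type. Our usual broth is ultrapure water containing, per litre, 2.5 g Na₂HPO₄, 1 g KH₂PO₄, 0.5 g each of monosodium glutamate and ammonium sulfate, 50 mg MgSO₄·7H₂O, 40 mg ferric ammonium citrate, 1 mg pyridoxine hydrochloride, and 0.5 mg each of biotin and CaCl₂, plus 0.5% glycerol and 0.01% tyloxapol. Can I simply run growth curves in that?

Yes, you can use it as it stands. This assay underestimates rescue when the broth contains copper or zinc at standard 7H9 levels, because either can hold back an ESX-5 knockdown expressing MspA, even without repression. Your recipe adds neither. It does include the usual iron, but that amount is tolerated, so there is nothing to reformulate and you can read the curves in the normal way.

1. Grow starters of all four strains and split each in two. Give one half 100 ng/mL anhydrotetracycline for three days, so that the knockdown has already lost its EccD5 when measurements begin.

2. Wash every culture and dilute it to OD600 0.01 in fresh broth, using independent replicates. Put the drug back into the repressed cultures and top it up weekly. Keep the antibiotics the same across the strains you compare.

3. Set up a parallel series without glycerol, using cells washed free of it. These cultures should stay flat, which shows that growth elsewhere depends on the carbon source you supplied.

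4. Read OD600 at regular intervals until the controls level off. Compare lag, growth rate and final density against the controls in this same broth, since curves from enriched commercial medium are not a fair benchmark.

5. Conclude that MspA rescues if the repressed porin strain grows as well as the unrepressed cultures while the repressed empty-vector strain remains inhibited. If it reproducibly falls between them, report partial rescue under these conditions.

6. Collect cells at the end and blot for EccD5 to make sure repression held. Confirm as well that the strains still make the lipid PDIM, because losing it makes the envelope more permeable regardless of the porin.

If a culture sits still for a long time and then takes off, consider adaptation or a suppressor mutation before crediting MspA. Otherwise, these curves and checks will answer your question.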